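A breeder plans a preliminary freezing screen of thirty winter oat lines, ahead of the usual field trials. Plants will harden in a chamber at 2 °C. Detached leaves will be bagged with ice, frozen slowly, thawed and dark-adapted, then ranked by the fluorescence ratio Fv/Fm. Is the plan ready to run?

Supercooling might seem the obvious danger, but the ice in each bag will start freezing. More interesting is the reliance on one artificial pretreatment, since tissue responds according to its past. Rat fat, for example, responds to a hormone in culture or fails to, depending on when it was collected.

That matters when the pretreatment omits an experience that the test depends on. Wheat and triticale seem to need prolonged natural frost, so their leaves are best picked in late winter, with each run checked for negative correlations between the hardiness indicators and dissipation.

These plants, however, are oats. In less hardy cereals such as oats and barley, chamber hardening and Fv/Fm can suffice, which makes them a reasonable choice for a first screen. Harden the plants as planned, rank by Fv/Fm and send the best lines to the field.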